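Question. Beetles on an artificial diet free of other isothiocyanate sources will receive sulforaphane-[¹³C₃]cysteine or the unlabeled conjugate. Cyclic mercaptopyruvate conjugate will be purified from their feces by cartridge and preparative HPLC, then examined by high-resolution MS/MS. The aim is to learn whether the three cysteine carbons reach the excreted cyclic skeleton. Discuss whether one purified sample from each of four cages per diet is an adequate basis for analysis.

Model answer. Natural heavy isotopes might be mistaken for label, but the unlabeled cages supply that background.

A subtler issue is that compounds can keep reacting during isolation, inflating later forms. Some of this conjugate may well arise during purification from its 4-amino analogue, which retains the cysteine nitrogen. Its isolation therefore cannot establish transamination.

To mislead, however, the conversion must alter the property being measured. It replaces an amino group with a hydroxyl and leaves every carbon in place. Whichever form was excreted, a three-dalton gain gives the same answer about the skeleton.

The design is adequate. Purify as planned, treat cages as replicates, and compare parent and fragment masses between the diets.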